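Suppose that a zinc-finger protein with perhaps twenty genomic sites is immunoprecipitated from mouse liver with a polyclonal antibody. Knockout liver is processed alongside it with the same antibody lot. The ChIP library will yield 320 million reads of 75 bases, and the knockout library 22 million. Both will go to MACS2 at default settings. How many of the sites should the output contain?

Cross-reaction is the obvious concern with a polyclonal antibody, but off-target binding should also appear in the knockout and be discounted. Less conspicuous is that the two datasets differ about fifteenfold in size. Whenever a program reconciles such a gap by calculation, it is an assumption that the result matches what equal sampling would have given.

MACS2 reconciles the gap by scaling the ChIP down, and for sparse binding the assumption can fail. The output may hold only about half the peaks that a random portion of the same reads would reveal, so twenty detectable sites might appear as ten. The protein would then seem more selective than it is. This behaviour is unexplained, and is known from just one factor and an early release, so the shortfall must be measured.

The analyst should therefore reduce the reads before MACS2 sees them. A fraction of 0.08 gives about 26 million, close to the control. Five random subsets are drawn, with different seeds and before duplicate removal, and each is called against the knockout at q = 0.05. If the full library gives fewer peaks, it is not used for the confident set.

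Completeness is tested next. With fragment length L estimated by strand cross-correlation, each subset is called again using `-p 0.001 --scale-to large --nomodel --extsize L`. The hundreds of candidates will be mostly noise. Every pair of lists goes through irreproducible discovery rate analysis, and peaks consistently passing 0.01 are kept. These should match the default subset calls, and if they do not, other subset depths are tried until the list is stable.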